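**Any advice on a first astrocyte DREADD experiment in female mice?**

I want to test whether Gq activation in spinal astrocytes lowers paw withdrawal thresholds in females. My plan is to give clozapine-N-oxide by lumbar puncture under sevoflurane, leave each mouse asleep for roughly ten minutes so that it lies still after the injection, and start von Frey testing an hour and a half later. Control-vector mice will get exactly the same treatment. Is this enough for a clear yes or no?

**Best answer:** A yes would be informative, but a no would be ambiguous. In male rats, this sort of activation produces mechanical hypersensitivity when the drug is given awake. Give it while they lie untouched under brief, deep isoflurane and the hypersensitivity never appears, even once they have fully recovered, plausibly because touch and movement are missing during activation. Matching the anesthesia in your controls would not protect you from that.

Your species, sex, anesthetic and route all differ, so your mice might escape the problem. Sex deserves attention, as the synaptic weakening that astrocyte activation produces in males is absent in spinal slices from female rats.

Run a small pilot with DREADD and control-vector females. Give clozapine-N-oxide either awake, with free movement afterward, or under your exact sevoflurane procedure. Keep dose and route the same, using a previously implanted catheter if necessary. Compare von Frey changes from baseline at about 1.5 and 4.5 hours. Choose awake dosing for the main study if you can manage it, and retain sevoflurane only if hypersensitivity shows up in that arm too.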